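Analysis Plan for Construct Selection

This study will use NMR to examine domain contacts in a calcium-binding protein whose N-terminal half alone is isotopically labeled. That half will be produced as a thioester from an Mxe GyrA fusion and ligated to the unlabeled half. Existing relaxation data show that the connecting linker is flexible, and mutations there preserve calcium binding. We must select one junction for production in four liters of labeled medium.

Junctions are normally ranked by tabulated cleavage efficiency, which overlooks material destroyed before purification. The favored Lys, Arg and Gln can forfeit close to half the fusion through intracellular hydrolysis at 25–37 °C. Our primary candidate will therefore end in Gly, which usually resists this loss while remaining cleavable. A second junction will be tested alongside it, because support for Gly is limited and varies by laboratory.

Unlabeled cultures will be induced for six hours at 25 °C. On thiol-free gels, each band's intensity will be divided by its molecular mass, and loss will be calculated as free intein over free intein plus fusion. High losses will prompt a new junction or expression at 18 °C, judged by intact fusion per liter.

Chitin-bound fusion will receive 200 mM MESNA in strongly buffered HEPES, pH 7.4, for a minimum of 12 hours at room temperature. We will check for residual fusion, verify the 124 Da increase over the free acid, and ligate near 1 mM if solubility permits.

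The construct giving the most ligated protein per liter will advance, provided its product binds calcium normally.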